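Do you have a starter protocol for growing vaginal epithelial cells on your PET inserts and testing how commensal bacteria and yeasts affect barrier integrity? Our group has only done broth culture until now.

A good starting point is VK2/E6E7 cells on 0.4 µm PET inserts. You'll need a biosafety cabinet, a 37°C CO₂ incubator and some uninfected practice runs.

- Expand cells in keratinocyte serum-free medium with 0.1 ng/mL EGF, 50 µg/mL pituitary extract and 0.4 mM calcium.
- Seed about 200,000 cells per cm². Once confluent, remove the upper medium and feed from below every two days for 10 to 14 days.
- Add washed Lactobacillus crispatus (10⁶ CFU/cm²) or yeast (10⁴ CFU/cm²) on top without antimicrobials, in triplicate.
- Measure electrical resistance at 0, 6 and 24 hours with warm medium in both chambers. Include cell-free, uninfected and 0.1% Triton controls.

VK2 resistance is naturally low, so confirm changes with FITC-dextran leakage. On intestinal Caco-2 cells, live yeast can raise resistance for about six hours without tightening junctions. VK2 may differ, but trust leakage if the early readouts disagree in yeast wells. Check pH too, and lower the inoculum if the bottom chamber acidifies.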